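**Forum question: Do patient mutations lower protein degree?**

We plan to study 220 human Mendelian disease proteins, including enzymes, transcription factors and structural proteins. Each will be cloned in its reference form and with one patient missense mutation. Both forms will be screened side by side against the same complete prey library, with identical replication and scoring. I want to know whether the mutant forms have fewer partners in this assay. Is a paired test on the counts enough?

**Best answer:** Yes, use the paired test.

Comparisons of degree run into trouble when human disease genes are set against different, randomly chosen genes. The groups then differ in functional composition, and some functions have distinctive network positions, whether through biology or through the attention they receive. Part of the apparent disease effect comes from that mixture, which is why such analyses need function-matched controls.

Your two groups contain exactly the same genes. Every enzyme or transcription factor in the mutant group has its own reference form in the other, so the functional mixture is identical. Both forms also get the same search for partners, so a protein's fame cannot favor either side. If a mutation disrupts what the protein binds, that is the effect you set out to measure.

Here is the analysis.

1. Call interactions with the scoring rule you have planned, and count the distinct prey proteins detected for each construct. That count is its degree in your screen.
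2. Make a table with one row per gene, holding the reference count and the mutant count.
3. Subtract the reference count from the mutant count. Negative values mean a net loss of partners.
4. Count the genes with negative, positive and zero differences.
5. Run a two-sided sign test. Among the nonzero differences, compare the number of losses with a binomial distribution whose probability is one half. This suits skewed counts, because a few hubs cannot dominate the answer.
6. Report the three counts, the median difference and the p-value, with a plot of mutant degree against reference degree.

Go ahead with the 220 pairs as designed. If losses significantly outnumber gains, conclude that these patient mutations tend to reduce the number of partners detected in your assay.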